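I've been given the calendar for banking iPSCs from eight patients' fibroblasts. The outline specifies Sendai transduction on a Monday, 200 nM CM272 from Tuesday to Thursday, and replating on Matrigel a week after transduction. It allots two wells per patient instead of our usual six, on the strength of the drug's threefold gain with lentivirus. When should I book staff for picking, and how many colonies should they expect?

Before I book anyone, I notice that the forecast comes from a different delivery system. An integrated transgene needs no further viral replication, whereas an RNA vector has to keep renewing itself. An additive that sets off antiviral responses can be harmless to the first and fatal to the second.

CM272 turns on interferon response genes in fibroblasts, and on Tuesday our cells will depend entirely on replicating Sendai RNA. That clash is probably why this order of treatment can yield no colonies. My staff could arrive to eight failed cultures, and we might blame the patients' cells.

The lentiviral gain, which occurs without extra transgene expression, can't go into this forecast. Restoring six wells while keeping the drug is unlikely to rescue anything. Nor will I move treatment to the preceding week, because washout is untested and antiviral genes are already up after 48 hours.

I'll strike out CM272, restore six wells per patient, and book picking around day 30 at our ordinary Sendai yield. If the group wants the drug, we must switch to episomal plasmids, treat after transfection and establish that yield first.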